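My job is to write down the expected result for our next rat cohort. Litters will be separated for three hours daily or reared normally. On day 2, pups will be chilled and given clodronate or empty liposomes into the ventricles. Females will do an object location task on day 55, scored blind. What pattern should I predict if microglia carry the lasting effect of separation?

The tempting sketch has one low bar, for separated females given empty liposomes. But every animal in it has had an intervention that reaches the cells we're accusing. When a background treatment and the exposure converge on one cell type, they may do together what neither does alone. Giving everyone that treatment doesn't subtract the interaction.

Here the background is cold, a needle and particles that microglia engulf. On day 2, empty liposomes appear to lower the amoeboid share of microglia, although the evidence is thin and the link to behavior unproven. I could therefore get my one low bar even if separation alone leaves memory intact. Clodronate would be preventing a deficit partly of our making, and I'd exaggerate both the harm of separation and the microglial role in it.

A useful prediction needs uninjected, saline, empty liposome and clodronate groups under each rearing condition. Within each treatment I'll take the separated mean minus the normally reared mean, then compare those effects by interaction contrasts with confidence intervals. A deficit only with empty liposomes would point to the vehicle, and one shared only with saline to the procedure. If our hypothesis is right, I expect similar deficits in all three controls, shrinking with clodronate.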